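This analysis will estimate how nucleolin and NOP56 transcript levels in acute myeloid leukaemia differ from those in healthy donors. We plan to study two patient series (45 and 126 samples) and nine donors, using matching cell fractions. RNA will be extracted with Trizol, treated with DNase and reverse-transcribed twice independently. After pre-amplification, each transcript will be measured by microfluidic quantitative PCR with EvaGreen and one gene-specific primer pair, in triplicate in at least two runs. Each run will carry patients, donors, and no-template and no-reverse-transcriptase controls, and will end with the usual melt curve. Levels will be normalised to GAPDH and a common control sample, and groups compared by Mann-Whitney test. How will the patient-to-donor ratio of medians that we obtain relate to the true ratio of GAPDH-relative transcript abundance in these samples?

If the final ratio were wrong despite clean controls, the fault would have to affect patients and donors differently, or distort the scale, without producing signal in the blanks or an abnormal melt curve. Genomic DNA, including GAPDH pseudogenes, and primer dimers are poor candidates, because DNase treatment, the negative controls and the melt curves address them directly.

Pre-amplification is less visible, since it can favour one amplicon while yielding perfectly clean products. However, a constant bias for each assay multiplies patient and donor values alike and cancels in their ratio, as does a constant difference in reverse-transcription yield. Distortion would require the bias to vary between groups, for example through abundant GAPDH approaching a plateau in higher-input samples. With the usual limited cycling and comparable inputs, that is unlikely.

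Amplification efficiency is also invisible to these controls, and it does not cancel completely. If an assay runs at 90% efficiency but perfect doubling is assumed, a true twofold difference reads as roughly 2.1-fold and a fourfold difference as roughly 4.5-fold. Ordinary primer performance therefore changes the magnitude only modestly, and a dilution series carried through pre-amplification would measure it.

Finally, GAPDH expression may itself differ in leukaemic cells. That would matter for a claim about transcripts per cell, but the quantity sought is explicitly GAPDH-relative, so any such difference belongs to the true ratio as well. Matching cell fractions and including both groups in every run remove the other obvious sources of systematic difference.

The measured patient-to-donor ratio of medians should therefore closely approximate the true GAPDH-relative ratio in these samples, for both nucleolin and NOP56. As a rough estimate, it should fall within 10 to 20% for differences of a few fold, with no substantial built-in compression or inflation. The plan is sound as it stands.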